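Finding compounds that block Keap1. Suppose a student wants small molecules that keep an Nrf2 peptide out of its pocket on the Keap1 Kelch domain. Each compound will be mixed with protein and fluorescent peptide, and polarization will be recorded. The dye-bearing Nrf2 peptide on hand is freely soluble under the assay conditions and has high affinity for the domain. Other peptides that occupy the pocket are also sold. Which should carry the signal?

The Nrf2 peptide should carry it. A different ligand for the pocket is worth labeling when the peptide of interest binds too feebly to give a signal or, as sometimes happens at the bench, comes out of solution with a dye attached. Here the conjugate already dissolves and binds strongly, so a substitute would only add assumptions. The student should titrate Keap1 against it, choose a protein concentration that binds about half the tracer, and test the compounds for a drop in polarization, with unlabeled Nrf2 peptide as the positive control.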